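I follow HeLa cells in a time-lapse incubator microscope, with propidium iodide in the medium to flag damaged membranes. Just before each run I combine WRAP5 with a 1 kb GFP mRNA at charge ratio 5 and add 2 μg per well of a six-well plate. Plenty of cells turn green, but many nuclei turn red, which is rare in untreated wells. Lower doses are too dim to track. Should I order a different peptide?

Try older particles first. Composition alone does not fix toxicity, and freshly mixed WRAP5 particles can damage membranes at a dose that becomes gentle after storage, with expression remaining good. Prepare your usual mixture and keep it, already assembled, at 4 °C for 30–90 days. Then image it alongside a fresh preparation on the same plate at the same dose. Adopt the stored batch if fewer nuclei turn red and the cells remain bright enough to track. That check matters because support for the effect is limited and its size is uncertain.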